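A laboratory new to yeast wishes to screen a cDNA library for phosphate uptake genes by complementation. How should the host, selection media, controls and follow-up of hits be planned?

Use a conditional Saccharomyces cerevisiae transporter null and select for growth on glucose. EY917 lacks PHO84, PHO87, PHO89, PHO90 and PHO91 and survives on galactose through GAL1-driven PHO84, so glucose makes it depend on the incoming cDNA. A pho84 pho89 mutant is easier to grow but gives more background. Confirm the available markers before building a directional library in a multicopy vector with a constitutive promoter, such as ADH1 or PMA1.

Make selective medium from phosphate-free yeast nitrogen base, 2% glucose and agarose, at about pH 5.5, adding potassium chloride to replace the missing potassium. Pilot 0.05 to 10 mM phosphate with empty vector and constitutively expressed PHO84, at the intended plating density. Screen at one low concentration, around 0.1 mM, and at the highest that keeps empty vector clean, which will catch weaker transporters. Rehearse with PHO84 plasmid diluted 1:10,000 in empty vector to prove that a rare clone can be recovered.

Transform by the lithium acetate, carrier DNA and PEG method, aiming for about a million transformants and at least three times the library's complexity. Recover them on selective galactose plates, pool them and freeze aliquots in 15% glycerol. Wash an aliquot, starve it in phosphate-free glucose medium for about six hours, and plate roughly 100,000 cells per plate. Incubate at 30°C for up to ten days beside both controls. Expect a faint haze from stored phosphate, and pick only distinct colonies.

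Restreak each hit, recover its plasmid through E. coli and retransform fresh host. This is the essential test, because mutations that let PHO84 escape glucose repression also give colonies. Check that you have recovered the library plasmid rather than the resident one, then sequence and group the inserts. Regulators and phosphatases can rescue indirectly, so prioritise proteins with multiple membrane spans and confirm them by radiophosphate uptake or phosphate depletion from the medium. If nothing emerges despite good controls, check insert lengths and clone likely candidates directly.

The screen can miss transporters too weak to supply all the cell's phosphorus. Spot individual candidates and marginal hits on phosphate plates with and without 1 mM glycerol-3-phosphate, which supports basal growth and may reveal a phosphate-dependent advantage over empty vector. Keep it out of the library selection plates, since it also feeds cells with no transporter.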